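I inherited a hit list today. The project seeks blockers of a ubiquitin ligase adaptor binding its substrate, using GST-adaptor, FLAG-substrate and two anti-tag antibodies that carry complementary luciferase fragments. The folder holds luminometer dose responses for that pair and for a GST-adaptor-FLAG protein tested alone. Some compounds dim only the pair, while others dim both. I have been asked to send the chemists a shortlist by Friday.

My first impulse is to drop everything that dims both, since the second assay has no substrate to displace. But what is in those wells? The adaptor is there, and I want compounds that bind it. GST dimerises, so the luciferase fragments might meet across two fusion molecules, and an adaptor ligand could alter that association. I don't know that this happens, but tag distances in a monomer can't rule it out. I could be throwing away real binders, so they stay provisionally.

What I lack is GST-FLAG with no adaptor attached. I'll titrate the dual-tagged adaptor until its signal matches the primary assay, then use GST-FLAG at that same concentration to keep dimerisation comparable. Antibodies, buffer and detection reagent must be identical.

Then I'll run dose responses in all three assays. With L as luminescence, percent inhibition = 100 × (Lvehicle − Lcompound) / (Lvehicle − Lbackground). I have no donor channel to inspect, but luciferase inhibitors and light absorbers should show up against GST-FLAG.

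How will I sort them? Anything inhibiting GST-FLAG at about its primary assay concentrations is out. Anything flat in both controls stays, site unknown. Anything that dims the dual-tagged adaptor and spares GST-FLAG becomes a candidate adaptor binder. Equal potency with and without substrate won't put me off, since a single binding event could explain both.

Those candidates go to SPR or thermophoresis against adaptor without GST, alongside the doubly flat hits for comparison. After that I need co-immunoprecipitation of the native complex, normalised to recovered bait, and a test of adaptor activity in cells.

I mustn't oversell this. The evidence behind the pattern is thin, and a compound that aggregates or unfolds the adaptor could look the same. Nor should I quote the EC50s as affinities. If GST-FLAG isn't ready by Friday, both groups go on the shortlist, marked as awaiting that control.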